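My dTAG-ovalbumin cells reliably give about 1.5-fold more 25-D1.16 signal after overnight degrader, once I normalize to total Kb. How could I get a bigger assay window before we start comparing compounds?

I'd stop normalizing to total Kb and try a shorter treatment. Degrading abundant ovalbumin can raise Kb itself, probably because good peptides limit its export, so dividing by it may hide part of your effect. The peptide also comes in a burst: by morning the accumulated protein is gone and supply is limited by synthesis, so you may be missing the peak.

1. Check 25-D1.16 and total Kb separately, starting with your existing data, to see whether Kb rises in your cells. Subtract the parental cells' 25-D1.16 background before calculating fold changes. Stain in different wells, with Db and treated parental cells as specificity controls.
2. Run 0, 0.5, 1, 2, 4, 6, 8 and 16 hours at your usual dose, staggering additions to harvest together. Check degradation alongside.
3. If vehicle staining is high, strip existing complexes with ice-cold citrate buffer at pH 3 for about 90 seconds, neutralize, wash, and allow 3 to 6 hours of recovery with degrader or vehicle.
4. If both signals are dim, use PE or APC conjugates and try 10 ng/mL interferon gamma overnight beforehand. This can also raise the baseline.

If the window stays small, move to an inducible construct: build up protein, wash out the inducer, let expression subside, then strip and treat. This reduces background from newly made protein.

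Include peptide-pulsed cells to confirm staining headroom, and compare compounds over full dose ranges because of the hook effect. With tight replicates, even 1.5-fold can support a ranking.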